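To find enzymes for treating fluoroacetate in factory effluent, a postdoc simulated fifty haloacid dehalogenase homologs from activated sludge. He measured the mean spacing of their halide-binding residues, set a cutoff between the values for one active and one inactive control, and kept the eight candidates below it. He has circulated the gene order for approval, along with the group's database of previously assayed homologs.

Filtering by pocket size is customary, but defluorinators and nondefluorinators overlap, so a cutoff drawn between two controls may discard working enzymes. A tree will not rescue the selection either. Specificity partly resides beyond the active site, particularly in the C-terminus.

He should restore all fifty, align them end to end with the database's positives and negatives, and train a random forest on the assayed enzymes' one-hot-encoded variable positions. If it predicts held-out clusters well, he should order varied high scorers plus a few low ones. These lightly validated predictions still need fluoride assays.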